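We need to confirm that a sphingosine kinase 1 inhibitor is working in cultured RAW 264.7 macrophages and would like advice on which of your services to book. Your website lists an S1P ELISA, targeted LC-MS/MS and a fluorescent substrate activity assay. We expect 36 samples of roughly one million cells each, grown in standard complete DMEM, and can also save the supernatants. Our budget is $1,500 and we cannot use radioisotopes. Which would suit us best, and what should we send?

We recommend targeted LC-MS/MS of cell pellets for S1P and sphingosine, since falling S1P shows that the inhibitor works in intact cells. ELISA is less dependable at these low levels, and lysate activity assays can miss reversible inhibitors through dilution.

Your budget allows about $41 per sample, so request a quote first. If it runs over, send vehicle and two doses in quadruplicate at one time point, such as four hours.

Wash the cells twice with cold PBS to remove serum S1P, snap-freeze the pellets, store them at −80 °C and ship on dry ice. Include cell counts or protein values for normalisation, plus a spare untreated pellet to check detection, as SphK2 will sustain only some S1P. Keep the supernatants frozen, since serum background makes them less informative.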